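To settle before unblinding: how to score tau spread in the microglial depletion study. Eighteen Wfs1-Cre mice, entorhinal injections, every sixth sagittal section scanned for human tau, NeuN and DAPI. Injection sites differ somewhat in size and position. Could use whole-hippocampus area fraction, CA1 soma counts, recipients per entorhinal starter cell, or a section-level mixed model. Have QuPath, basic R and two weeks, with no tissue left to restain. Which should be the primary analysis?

I'll use CA1 recipients per entorhinal starter cell as the primary outcome, with the mouse as the unit, because it accounts for injection size. Area fraction mixes transferred tau with donor axons, raw counts track injection size, and a section-level model adds complexity without adding mice.

1. Before unblinding, I'll fix the regions, thresholds and exclusions for missed injections, hippocampal spill and too few starters. I'll also classify injections as dorsal or ventral by their center and ventral extent, blind to hippocampal labeling. Even in Wfs1-Cre mice, about 0.4 mm of extra depth can shift spread from CA1 toward the dentate, mimicking a depletion effect.
2. In week one, I'll detect DAPI nuclei in QuPath, classify NeuN and human tau double-positive somata in entorhinal cortex, CA1 and dentate, and validate against hand counts in about ten fields spanning weak and strong staining.
3. In week two, I'll sum counts per mouse and fit MASS::glm.nb(CA1 ~ group + offset(log(starters))), reporting the rate ratio and 95% confidence interval alongside every mouse's ratio. If both placements occur, I'll fit this to dorsal cases and report ventral ones separately, with dentate counts as a secondary outcome. I can test the script on dummy labels first.
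4. Sensitivity analyses will add dorsoventral or mediolateral injection position and let log(starters) be a free covariate, in case spread isn't proportional.

My starters are really tau-positive entorhinal neurons, which could include local recipients and could themselves change with depletion. I'll therefore report starter and raw CA1 counts by group too, and interpret the ratio cautiously if starters differ. If automated detection fails validation by day four, I'll count by hand, still blind.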